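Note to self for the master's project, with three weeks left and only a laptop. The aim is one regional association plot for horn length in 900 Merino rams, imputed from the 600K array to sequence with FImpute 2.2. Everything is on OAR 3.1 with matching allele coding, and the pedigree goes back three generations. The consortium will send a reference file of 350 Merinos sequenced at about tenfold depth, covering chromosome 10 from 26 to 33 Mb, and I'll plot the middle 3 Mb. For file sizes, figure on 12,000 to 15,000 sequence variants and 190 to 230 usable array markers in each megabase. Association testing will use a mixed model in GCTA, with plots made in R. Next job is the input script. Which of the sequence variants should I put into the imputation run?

Let's first see whether the laptop forces us to cut anything. Seven megabases gives 84,000 to 105,000 sequence variants. With 1,250 animals, that is at most about 131 million genotypes, or roughly 130 MB at one character each. That is a modest job for FImpute, and a mixed model on 900 rams is small for GCTA, so neither memory nor the deadline calls for thinning.

Would pruning for linkage disequilibrium or keeping only coding variants sharpen the plot? Either could discard the best-associated variants, including regulatory ones, which are the reason we are imputing. We could run only the plotted interval, 28 to 31 Mb, but the flanking array markers help identify long shared haplotypes and keep edge errors out of the figure. Stripping just the sequence variants from those flanks would save computing time that we don't need to save.

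Is the reference too weak to support the full set? With 350 animals of the same breed at tenfold depth, and an array marker about every 5 kb, common variants should impute well. Assembly and allele coding already match, and three generations of pedigree is no obstacle because FImpute also uses population haplotypes. The real limit is very rare alleles, since those seen only a few times are hard to phase and would offer little power in 900 rams. FImpute's genotype coding also requires two alleles per site. Routine filtering deals with both.

I am confident that the standard approach is right here. We put in all biallelic variants across the full 26 to 33 Mb that pass the consortium's quality filters and a conventional minor allele frequency cutoff of 1%, which is seven copies in the reference. That includes the shared array markers, with one record per position and no thinning, and we crop to 28 to 31 Mb when plotting.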